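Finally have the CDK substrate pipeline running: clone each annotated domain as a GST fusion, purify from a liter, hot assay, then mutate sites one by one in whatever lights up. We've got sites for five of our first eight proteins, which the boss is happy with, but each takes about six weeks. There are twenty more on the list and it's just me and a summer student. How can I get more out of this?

I'd map sites by mass spectrometry and use mutagenesis only to confirm them, since sequential mutants are probably eating most of your six weeks. Incubate 2 to 5 µg of substrate with CDK and 1 mM cold ATP for an hour at 30 °C, and send it to a core with a no-kinase control. Check the predicted peptides first, as some sites need chymotrypsin or Glu-C instead of trypsin. Then make one mutant lacking all the identified sites and confirm loss of label in your hot assay.

Run the remaining twenty as a batch, too. Design fragments around conserved CDK motifs, keeping nearby cyclin docking motifs. Most CDK sites lie outside folded domains, so your current boundaries could be missing them, including in the three proteins without sites.

Misfolding in bacteria can also hide sites, though it's unclear how often. For motifs in or beside a folded domain, test a nested piece of roughly 120 residues before dropping the region, and pursue conserved sites there even if another fragment is brighter. Truncation can expose buried residues, so confirm these hits in full-length protein from cells.

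Order the fragments already cloned if you can afford it, and drop to 10 to 50 mL cultures, since you only need micrograms. Your student can purify a dozen in parallel and assay them directly on glutathione beads.

If mass spec access is slow, order each fragment's wild type, single mutants and all-alanine site mutant together. That works best with only two or three candidates. Either way, put one solved protein through the first batch to check that the faster route finds the same sites.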